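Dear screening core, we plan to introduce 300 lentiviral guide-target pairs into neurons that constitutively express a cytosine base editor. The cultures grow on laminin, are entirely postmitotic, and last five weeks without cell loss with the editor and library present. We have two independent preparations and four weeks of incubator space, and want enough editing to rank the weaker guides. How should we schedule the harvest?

Dear colleagues, whenever altered cells are kept for weeks, we ask whether the population at the end is still the one you began with. Some root bacteria, for example, shed a marker plasmid as they multiply, so later counts understate the marked strain. In dividing K562 cells with a constitutive editor, measured editing can drop from about week three, probably because less active cells outgrow the others. For those, we confirm a stable period around days 10–17 and pool it.

Such replacement requires some cells to divide or survive better than others. Your neurons neither divide nor die over this period, so you will sequence the same cells that you infected, with their edits intact. Take a single harvest from each preparation at four weeks, giving weak guides the most time to act.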